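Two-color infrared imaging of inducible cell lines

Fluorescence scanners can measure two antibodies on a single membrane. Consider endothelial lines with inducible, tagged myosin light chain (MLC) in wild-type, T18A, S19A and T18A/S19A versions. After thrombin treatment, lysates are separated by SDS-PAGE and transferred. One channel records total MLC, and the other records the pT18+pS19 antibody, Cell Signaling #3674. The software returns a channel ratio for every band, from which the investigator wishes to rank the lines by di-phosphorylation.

A ranking taken straight from these ratios would credit S19A with di-phosphorylation, although it has none. The mutant retains T18, which kinases such as Rho-kinase can phosphorylate, and on a membrane #3674 binds this singly modified protein. Wild type and S19A should thus appear in both channels, while T18A and T18A/S19A appear only in the total channel. A better scanner cannot change what the antibody binds.

A sound measurement counts phosphates by migration. Begin by inducing all four lines and collecting lysates before and about three minutes after thrombin. Include a vector control to identify endogenous MLC, but avoid using that protein as a standard, since overexpression may lower it. Blot with both original antibodies and with anti-pS19, which should recognize wild type and T18A.

Next, load the same lysates on 10% gels cast with 30 μM Phos-tag and 60 μM MnCl2. Equilibrate the gels in transfer buffer for 30 minutes with 2 mM EDTA and for 15 minutes without it. Transfer, and probe parallel membranes with each antibody. The lowest band is unphosphorylated, the next has one phosphate, and the highest has two. Using identically tagged wild type as the reference, verify that the S19A signal occupies the middle position and that the double mutant lacks phospho-specific signal.

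Then rank the lines using only the total-MLC channel:

Di-phosphorylated fraction = D2 / (D0 + D1 + D2)

Here, D0, D1 and D2 are the densities of the forms with zero, one and two phosphates.

Finally, validate any microscopy independently. The antibody barely stains S19A cells and recognizes only di-phosphorylated MLC in native lysates, so specificity does not carry over between mutants or assays. The pattern is documented for one antibody in porcine aortic endothelium. Repeat these controls with other reagents or stimuli, because poor T18 phosphorylation may leave the S19A band faint or absent.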